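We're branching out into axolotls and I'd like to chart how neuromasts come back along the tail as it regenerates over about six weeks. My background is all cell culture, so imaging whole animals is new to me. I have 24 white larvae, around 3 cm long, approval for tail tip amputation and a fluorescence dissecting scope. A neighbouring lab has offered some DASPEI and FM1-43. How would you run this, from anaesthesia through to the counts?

I'd follow each larva with DASPEI, imaging before amputation, just after it and then weekly for six weeks. Keep FM1-43 as the backup, since it can linger and blocks hair cell transduction channels. Amputate 18 and leave six as stained, uncut controls for normal growth, housing them individually at about 18 °C. Try the staining on two controls first.

Stain them awake in 0.005% DASPEI in their usual rearing water for 15 to 20 minutes in the dark, then rinse twice. If that is faint, extend to 30 minutes or try 3 µM FM1-43 for one to two minutes. Anaesthetise in 0.01% benzocaine or about 0.05% MS-222 buffered to pH 7 to 7.5, as your protocol specifies, until they stop righting themselves and responding to touch, usually within 5 to 15 minutes. Move them with a spoon and keep the skin and gills wet.

Lay each larva on wet agarose and make one perpendicular scalpel cut a fixed distance from the tip, say 4 mm, giving any analgesia your protocol requires. Photograph it immediately and measure from cloaca to cut, because the amputation plane becomes hard to see later. Let it recover in shallow, clean water and watch until it swims.

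At each session, take brightfield and fluorescence images of the same side, using a GFP set, preferably long-pass, with fixed zoom and exposure and a scale bar. Neuromasts appear as bright spots in rows, and those on the stump are your staining control. Expect little in the regenerate for the first week or two, partly because the dye only shows organs with working hair cells.

Count on coded images with Fiji's Cell Counter, recording each neuromast's distance from the cut, along with regenerate and body length. Axolotl neuromasts can form small clusters called stitches, so record clusters and individual organs separately. Plot both number and number per millimetre against time, treating each animal as one replicate.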